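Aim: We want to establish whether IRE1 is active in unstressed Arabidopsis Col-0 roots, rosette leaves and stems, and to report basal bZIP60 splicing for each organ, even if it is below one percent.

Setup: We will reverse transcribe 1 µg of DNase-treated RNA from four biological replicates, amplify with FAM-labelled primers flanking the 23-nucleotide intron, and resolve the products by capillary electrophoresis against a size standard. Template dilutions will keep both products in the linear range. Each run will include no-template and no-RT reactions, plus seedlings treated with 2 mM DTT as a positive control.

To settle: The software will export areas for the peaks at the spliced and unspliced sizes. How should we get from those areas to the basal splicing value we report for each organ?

At less than one percent, the peak at the spliced size need not consist entirely of RNA that IRE1 processed. The bZIP60 intron lies in a folded region, and reverse transcriptase can occasionally skip across structured RNA. A rare deletion of about 23 nucleotides would then amplify with our primers and migrate with the true product. We do not know that this happens here, but a rate that is negligible after DTT could account for our whole basal signal.

Our present controls would miss it. The no-template and no-RT reactions address contamination and genomic DNA, but both lack the step that would create this product. DTT shows that we can detect abundant splicing, and the dilutions protect against saturation, although an artifact derived from unspliced RNA would dilute just as neatly as real signal. Four replicates could reproduce it equally well.

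We might also lose real signal, because rare spliced strands tend to pair with abundant unspliced strands late in PCR. Running the capillary under denaturing conditions, as is usual for FAM fragment analysis, separates those hybrids, so we need not correct for them. Nor do we need a length correction for fluorescence, since the label is on the primers.

We should calculate spliced area divided by the sum of spliced and unspliced areas for each replicate, then subtract the apparent fraction produced without IRE1. Our best blank is the same organ from an ire1a ire1b double mutant, processed alongside Col-0, because it supplies unspliced transcript in a comparable RNA background. We should confirm that this line gives no increase with DTT, since residual activity would make us subtract real splicing.

For each organ, we will report the raw fraction, the mutant background and their difference with a confidence interval. A clear excess over the mutant would make us fairly confident of basal IRE1 activity somewhere in that organ. Otherwise, we will report splicing as not detected and give the upper bound, without concluding that IRE1 is inactive.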